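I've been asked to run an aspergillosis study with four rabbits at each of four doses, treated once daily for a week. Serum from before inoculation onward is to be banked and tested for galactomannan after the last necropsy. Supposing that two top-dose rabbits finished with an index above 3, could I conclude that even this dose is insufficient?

I'd be judging treatment by where a marker ends, having enrolled the animals without knowing where it began. A subject that was always high gives the same final reading as one that treatment failed to help.

Some uninfected rabbits do have persistently high galactomannan, for no known reason, so I might reject a dose that works. The banked baselines and lung findings could expose the mistake. But subtracting a large background wouldn't reliably recover the response, and exclusion would leave just two rabbits at that dose.

For a high final value to count as failure, I need the baselines read first. I'll assay during acclimatization, before any surgery, with a prespecified cutoff of 0.5 checked against our uninfected animals. Rabbits still positive on fresh blood will be replaced. I'll test again within a day before inoculation, and hold randomization until I've seen those results.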